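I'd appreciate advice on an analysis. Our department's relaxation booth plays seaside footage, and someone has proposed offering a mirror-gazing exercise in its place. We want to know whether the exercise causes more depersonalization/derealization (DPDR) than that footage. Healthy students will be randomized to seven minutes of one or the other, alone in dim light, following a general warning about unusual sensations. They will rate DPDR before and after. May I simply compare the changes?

Yes, you may. Seaside footage would mislead you if it stood in for an inert control, since nature video under these conditions raises DPDR in average and high trait dissociators. That purpose would call for article reading. Your question, however, concerns the mirror versus the footage itself, so any rise from the footage belongs in the comparison. Keep both arms, match their conditions, and calculate the mean mirror change minus the mean video change, with a confidence interval. Report that as the effect of replacing the footage with the exercise.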